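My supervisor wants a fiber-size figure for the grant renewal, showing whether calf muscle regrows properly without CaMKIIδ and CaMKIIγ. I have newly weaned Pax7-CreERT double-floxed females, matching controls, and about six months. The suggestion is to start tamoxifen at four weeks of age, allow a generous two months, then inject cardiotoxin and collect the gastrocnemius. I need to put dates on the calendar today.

Two months sounds ample, but CaMKII can still be sitting in undividing satellite cells three months after deletion. I could spend the whole cohort measuring repair that still had the enzyme. That evidence is preliminary, so I will blot some fresh cells, but I cannot count on time alone.

The planned injury will therefore become my depletion step, since proliferation should dilute the protein and rebuild fibers from knockout cells. Every group, Cre-only mice included, gets six daily tamoxifen doses, weekly doses through week 8, and then cardiotoxin.

Week 16 is my decision point. Spare animals will provide myoblasts from the regenerated muscle for a western against controls, plus baseline fiber areas and Pax7 counts. Only if CaMKII has disappeared do I reinjure that muscle in the rest. The figure will come from whole sections at week 18, which fits the deadline.

I expect a modest difference and will reserve eight mice per group for that harvest. The legend must say that both fibers and stem cells carry the deletion.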